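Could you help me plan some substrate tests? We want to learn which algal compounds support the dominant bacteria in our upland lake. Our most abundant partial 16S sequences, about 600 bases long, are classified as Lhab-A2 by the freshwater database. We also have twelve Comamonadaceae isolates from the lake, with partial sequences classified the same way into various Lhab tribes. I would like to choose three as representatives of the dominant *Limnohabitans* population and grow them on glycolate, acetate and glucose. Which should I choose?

Establish what the dominant population is before choosing. Lhab-A2 evidently mixes a *Limnohabitans* lineage, LimD, with organisms related to *Polaromonas*. Matching by label could have you spend months feeding the wrong genus.

1. Collect references from throughout each tribe involved. Supplement them with nearly full-length genes from cultured strains of all bordering genera, among them *Rhodoferax*, *Curvibacter*, *Limnohabitans* and *Polaromonas*. Any genus you skip is one whose misplaced relatives you may miss.

2. Put the references, lake reads and isolate sequences in one ungapped file and align it with MAFFT. Give this priority. The differences are so sparse that small faults in the stored alignment can create false groups, which bootstrapping will not expose.

3. Select a model from those data, such as GTR+Γ+I, and estimate Bayesian and maximum likelihood trees. Repeat with the stored alignment and with all sequences clipped to your region. Rely on realigned clades whose support survives clipping.

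4. See whether each tribe's references remain united. Where they separate, record which branch holds your abundant reads and which holds each isolate.

5. Read the probe sites wherever you have coverage. Expect both R-BT065 and Rho-BAL47 targets in LimD, and neither in the *Polaromonas*-related branch. An isolate lacking just R-BT065 could still be *Limnohabitans*, as LimA is.

6. Use genus names only for steady placements with consistent signatures. Keep the rest, including any Lhab-A4, at family and tribe.

7. Shortlist isolates on the same branch as the dominant reads. Check their relationships using the more variable 16S–23S spacer, watching for differing operon copies, and pick three that span the diversity.

You may have no suitable isolate, as LimD was described from environmental sequences only. Even with a good match, report growth strain by strain, because almost identical strains can use different substrates.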